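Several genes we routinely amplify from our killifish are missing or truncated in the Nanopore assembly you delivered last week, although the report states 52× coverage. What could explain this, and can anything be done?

The genes are most likely present in the reads but were lost or broken during assembly, which can usually be fixed without new sequencing. The 52× figure is an average and doesn't guarantee that every region assembled.

Please send us the gene names, primer or amplicon sequences, and the strain and sex of the fish you amplify from. Searching for those sequences in the final assembly, the intermediate assemblies and the raw reads is the quickest way to separate these causes:

1. The assembler dropped or split the region. Killifish genomes are often repetitive and heterozygous, and both can break contigs. If reads cover the gene at normal depth, we can use a second assembler or rebuild the locus from those reads.

2. A cleanup step removed it. Purging duplicate haplotypes or filtering contigs can discard real genes, especially similar family members. If an earlier version has the gene, we can restore it and adjust the thresholds.

3. The gene is there but wasn't recognised. Small insertion or deletion errors cause apparent frameshifts and truncated gene models, which polishing and reannotation should fix. If you searched only the predicted genes, try BLASTing your amplicons against the genome itself, bearing in mind that cDNA sequences will align in pieces.

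4. The reads don't cover it. The sequenced fish may differ from yours in strain or sex, or the region may have sequenced poorly. Your usual PCR on leftover DNA from that fish would tell us which. If it amplifies, additional sequencing is the fallback.

Until this is resolved, please don't treat absence from the assembly as evidence of gene loss, since other genes may be affected too. If any are urgent, tell us which so we can recover those first.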